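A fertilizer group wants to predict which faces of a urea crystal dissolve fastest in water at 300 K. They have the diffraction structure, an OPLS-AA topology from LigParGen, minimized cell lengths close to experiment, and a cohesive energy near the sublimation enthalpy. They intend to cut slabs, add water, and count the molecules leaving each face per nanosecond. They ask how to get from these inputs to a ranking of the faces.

Simulated dissolution counts arise as molecules escape from their neighbors, whose arrangement differs from face to face. A ranking therefore has meaning only if the model holds that arrangement.

In a fixed-charge model, hydrogen bonding comes mainly from Coulomb terms proportional to qᵢqⱼ/r. Tabulated OPLS-AA takes each q from an atom type, but LigParGen calculates its own, effectively making another force field. With its urea parameters, expect the room-temperature crystal to become a dense amorphous solid. The much stronger charges are the likely cause, though their effect has not been isolated.

Neither existing check can exclude this. Minimization only descends to the nearest energy minimum, so it preserves lattices that thermal motion destroys. Cohesive energy sums attractions, and a compact jumble can supply a plausible total. The necessary steps follow from this.

1. Because the charges are suspect, compare them with tabulated values and carry tabulated OPLS-AA as a control.
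2. Because collapse needs motion, simulate roughly 5 × 5 × 5 periodic cells for 10 ns or more at 300 K and ambient pressure, with independently scaled axes.
3. Because energy hides disorder, classify the trajectory. Equivalent axes should share a mean, and lasting splitting with order is distortion. Immobile disorder is amorphous, and mobile disorder is a melt.
4. Only for an ordered crystal of N molecules, calculate E(crystal)/N − E(isolated molecule) from mean potential energies and compare its magnitude with the sublimation enthalpy.
5. Because structures get trapped, repeat from another polymorph and at higher temperatures.
6. Because departing molecules enter water, check density, radial distribution functions and diffusion from dilute to supersaturated solutions, using one water model. Diffusion is one-sixth of the mean-square displacement slope. Dense, sluggish solutions suggest overbinding.

Cut slabs only with a model that passes in both phases, probably tabulated OPLS-AA or GAFF-D3. Then rank faces by net departures per unit area and time.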